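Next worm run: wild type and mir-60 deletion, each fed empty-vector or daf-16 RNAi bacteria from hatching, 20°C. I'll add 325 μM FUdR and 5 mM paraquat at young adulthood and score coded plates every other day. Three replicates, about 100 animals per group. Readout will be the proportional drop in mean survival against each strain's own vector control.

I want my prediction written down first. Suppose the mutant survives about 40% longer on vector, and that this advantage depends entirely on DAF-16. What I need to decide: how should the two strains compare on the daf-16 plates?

Let's put illustrative numbers up: on vector, wild type survives 10 days and the mutant 14. If those extra days need DAF-16, removing it brings both to the same floor, say 8 days. We get drops of 20% and 43%.

Would incomplete knockdown cancel when we divide by each strain's control? Not exactly, because leftover DAF-16 is worth more to the mutant. If we remove only half of its contribution, we get 9 and 11 days, or drops of 10% and 21%. The contrast shrinks but keeps its direction. For equal drops, the residual activity would have to sustain the whole 40% advantage, perhaps from RNAi-resistant neurons. That is possible, but feeding from hatching generally knocks down daf-16 well, especially in the intestine, a major site of its survival effects. FUdR and paraquat are present on all plates, so their effects are already part of the advantage we assumed.

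We therefore write down that the mutant shows the larger proportional drop, and that the strains survive about equally long on daf-16 RNAi, perhaps with a small remaining mutant edge. If wild type retains a fraction f of its vector survival, the mutant should retain about f/1.4. Equal, substantial proportional drops would count against our hypothesis.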